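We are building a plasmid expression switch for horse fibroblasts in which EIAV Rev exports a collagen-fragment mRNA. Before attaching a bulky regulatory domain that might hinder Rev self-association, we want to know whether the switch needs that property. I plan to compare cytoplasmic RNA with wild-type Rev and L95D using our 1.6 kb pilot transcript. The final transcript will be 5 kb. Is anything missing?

Add an SV40 nuclear localization signal to the C-terminus of L95D. Without it, the mutant localizes poorly to nuclei and would shut down even a switch that tolerates weak self-association.

Also test the final transcript, because dependence tends to grow with length and the pilot cannot answer for it. Titrate Rev on both, including wild-type and no-Rev controls. Rescue is partial, so look for a deficit clearly beyond the pilot's. E109K offers a milder, normally localized cross-check. Evidence across cell types is thin, so confirm nuclear staining and reduced self-association in your fibroblasts.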